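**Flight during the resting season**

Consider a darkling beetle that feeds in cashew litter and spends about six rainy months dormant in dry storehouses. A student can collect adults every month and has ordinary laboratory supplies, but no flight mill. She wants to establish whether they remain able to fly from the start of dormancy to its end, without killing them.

Tossing can falsely suggest total flightlessness, because capable dormant beetles may not respond. Instead, exploit their avoidance of wetness. Stand an earthen tile in a tray, clear of the walls, and half cover it with water. The wet top prompts escape, while the surrounding water makes flight the exit. Each month, add about 20 randomly collected adults and report the fraction flying within a fixed time, noting water entries separately. Staying does not prove inability. Evidence comes from only one species, so pilot the test on dormant adults first.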